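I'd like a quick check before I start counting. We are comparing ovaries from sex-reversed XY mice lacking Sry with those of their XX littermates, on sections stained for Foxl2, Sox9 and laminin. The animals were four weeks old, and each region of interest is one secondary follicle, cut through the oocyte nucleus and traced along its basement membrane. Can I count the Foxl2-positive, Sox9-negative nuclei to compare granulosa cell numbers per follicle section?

Yes, count them as planned. That definition overcounts in fetal gonads undergoing sex reversal, where Pax8-low supporting-like cells can expand, express Foxl2 and mingle with granulosa cells before any follicles exist. Your cells surround an oocyte inside the basement membrane of a growing follicle, so their position already identifies them as granulosa cells. You need no Pax8 stain or sequencing for this. Apply one threshold to both genotypes, score blind, sample follicles by the same rule throughout, and treat each mouse as one replicate.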